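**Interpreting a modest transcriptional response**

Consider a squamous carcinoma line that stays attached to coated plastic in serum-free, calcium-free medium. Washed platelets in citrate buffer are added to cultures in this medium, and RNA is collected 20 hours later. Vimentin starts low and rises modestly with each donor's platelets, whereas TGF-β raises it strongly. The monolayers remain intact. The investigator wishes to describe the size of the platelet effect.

A small response deserves suspicion when washed platelets have been added to a calcium-rich medium such as standard DMEM. There, platelets probably activate before they encounter the cells, and a carefully titrated dose of EGTA, roughly equal to the calcium and given just beforehand, can improve induction.

In this example, the medium was formulated without calcium, and there is no serum to supply it. The platelets meet no surge of calcium on leaving their buffer, so that explanation does not apply. Borrowing the 2 mM EGTA used with DMEM would create a large excess of chelator, endangering both attachment and the response being measured.

Analysis should proceed in the standard way. Subtract the reference gene's Ct from the vimentin Ct for each sample, then subtract the corresponding value for the buffer control to obtain ΔΔCt. Provided amplification is efficient, the fold change is 2 raised to the power of −ΔΔCt. Summarize the values across donors with their uncertainty. The positive control confirms that the gene is inducible, and the low baseline leaves room for an increase. The effect is properly reported as modest under the stated culture conditions.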